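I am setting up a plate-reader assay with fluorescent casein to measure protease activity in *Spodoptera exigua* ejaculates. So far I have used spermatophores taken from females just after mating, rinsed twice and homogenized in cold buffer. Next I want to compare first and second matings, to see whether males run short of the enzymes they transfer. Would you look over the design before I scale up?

Dissecting and rinsing is customary, but any female enzymes left behind will also digest casein, and the reader cannot distinguish them. Separate each test pair gently after five minutes of copulation. The male will finish his spermatophore unaided, and you can then collect it. Protein cleavage happens in such spermatophores too, which suggests that he supplies proteases. Assay after a short, fixed delay, omitting inhibitors because you need activity. That evidence concerns just one protein, so pilot your substrate, confirm that previously mated males also finish, and run natural spermatophores and virgin tracts alongside.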